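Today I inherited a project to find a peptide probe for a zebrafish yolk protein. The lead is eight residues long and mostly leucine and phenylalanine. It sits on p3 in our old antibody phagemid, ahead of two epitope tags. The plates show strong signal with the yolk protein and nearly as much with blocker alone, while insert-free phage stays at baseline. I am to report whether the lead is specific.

These readings come from whole virions sticking to a well, and each displayed peptide brings along roughly 25 residues of tags and spacers. So I have measured the specificity of a fusion. A hydrophobic peptide can be selective in itself yet bind blocked wells when joined to that stretch.

Does the insert-free control help? It only tells me that the vector is clean alone. Trying more blockers would leave me testing the same fusion. I need to hold the peptide constant and change its linker.

I will use inverse PCR to replace the tags and amber codon with three alanines. My anti-phage antibody needs no tag. Then I will equalize virion concentrations and run dilutions of old and new constructs, plus each peptide-free vector, against yolk protein and blocker alone.

If only the background falls, the lead stays. If background persists, I will look at plastic and blocker binding. If target binding disappears, I will lengthen the spacer. Support for three alanines is narrow, so my verdict waits for that plate.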